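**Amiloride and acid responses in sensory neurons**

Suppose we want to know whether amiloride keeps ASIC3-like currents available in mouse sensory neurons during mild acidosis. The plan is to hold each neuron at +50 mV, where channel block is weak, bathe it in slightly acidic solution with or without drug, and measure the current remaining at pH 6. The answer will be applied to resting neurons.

This plan assumes that gating effects survive depolarization. For rat ASIC3 in CHO-K1 cells, slowing of open-state desensitization does, but protection from steady-state desensitization largely does not. At 1 mM, amiloride moves that curve about half a pH unit toward acid at −70 mV, and only about a tenth at +50 mV with internal sodium. The shift probably depends on the pore. Whether neurons behave alike is unknown, so test them directly.

1. Record at both −70 and +50 mV, using one pipette solution and constant calcium.
2. Find a conditioning pH that substantially desensitizes the current, starting near 6.9.
3. Condition for 20 seconds with and without 1 mM amiloride, then test at pH 6 without drug.
4. Divide each response by one evoked from pH 8.
5. Repeat with longer conditioning, since the drug slows desensitization onset in the recombinant channel.

Look for similar drug-free desensitization at both voltages before comparing protection. A blank result at +50 mV cannot exclude an effect at rest, so base conclusions about resting neurons on the −70 mV measurement.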